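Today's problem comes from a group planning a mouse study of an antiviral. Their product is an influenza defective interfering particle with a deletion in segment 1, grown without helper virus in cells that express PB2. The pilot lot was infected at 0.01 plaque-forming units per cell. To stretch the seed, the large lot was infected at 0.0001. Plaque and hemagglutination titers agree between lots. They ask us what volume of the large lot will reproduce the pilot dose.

A hasty calculation says to use the same volume, and it could leave the mice badly underdosed. Ask yourselves what a plaque requires here. The cells provide PB2, so a particle should grow perfectly well without the defective interfering (DI) segment. It makes a plaque and agglutinates red cells, but has nothing to interfere with.

Now dilute the seed. Most cells that become infected receive just one particle, and if it lacks the segment, so do its descendants. At higher multiplicity, a second particle can restore it. The large lot could therefore be over ten times less suppressive at the same titer.

So we postpone the dose calculation and do the following.

First, alongside the existing lots, prepare small cultures at 0.1, 0.01, 0.001 and 0.0001. Harvest each when its own plaque titer peaks, since activity fades afterward.

Second, run RT-qPCR on released particles, using a primer across the deletion junction, and measure segments 5 and 8 too. Divide DI copies by the average of those two. When the references agree and the ratio drops, suspect loss. Use replicates, because both qPCR and plaque counts can vary by 40–50%.

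Third, look for new deletions in every segment by RT-PCR, remembering that a clean gel cannot tell you every particle is complete.

Fourth, and this matters most, measure suppression in ordinary cells at a challenge multiplicity near 0.01. A challenge of 10 can conceal differences. Count the released virus by plaques on ordinary cells, since hemagglutination includes defective progeny.

Finally, choose by suppression, with RNA and titer together as support. Remake the large lot if it is weak, and recheck whenever seed or scale changes.

I have two cautions. The explanation is inferred from bulk RNA in one system, so test it in yours. Also, MDCK assays with trypsin largely miss interferon-mediated protection, so the mice still need a dose range.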